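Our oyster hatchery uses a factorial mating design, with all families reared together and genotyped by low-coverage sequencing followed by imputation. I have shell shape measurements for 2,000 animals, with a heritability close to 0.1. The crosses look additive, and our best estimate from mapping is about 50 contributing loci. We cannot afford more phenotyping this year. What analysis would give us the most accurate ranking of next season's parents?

I would put a tuned random forest up against GBLUP, mainly because of your locus estimate. GBLUP looks the natural choice for additive inheritance, but it spreads prior variance evenly across all your imputed variants. Among 50 loci, a few will probably account for much of the signal, and a forest can direct its splits towards them. Having only 2,000 records at low heritability strengthens the case for trying it.

Start by examining how much genetic variance your leading regions explain, remembering that effects estimated in the discovery data tend to be inflated. This matters most, because a forest gets worse as the trait is spread over more QTL, while GBLUP is almost indifferent. Even 100 QTL may remove the benefit.

Next, build a test in which the truth is known. Assign additive effects to nested sets of 50, 100 and 5,000 variants in your genotypes, and add noise to give heritabilities of 0.1 and 0.5. Use all 2,000 oysters and a subset of 1,000. Simulate an offspring generation, including realistic imputation errors.

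Choose the forest's settings on one dataset that you then set aside. Run both models on 20 new datasets per scenario, always giving them identical records.

For each run, correlate predicted with true breeding values in the offspring, and subtract GBLUP's correlation from the forest's. Average those differences by scenario and attach standard errors.

Also regress the true values on the predictions. Anticipate a slope of about one for GBLUP and a steeper one for the forest, which understates differences between animals even when it orders them better.

Adopt the forest if its lead is clear in the scenarios that resemble your trait, and otherwise keep GBLUP. Any gain will probably be small. The supporting evidence is a single livestock simulation design, which did not cover major genes on a polygenic background, so add that scenario if you suspect it. Bayesian variable selection is worth entering too.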